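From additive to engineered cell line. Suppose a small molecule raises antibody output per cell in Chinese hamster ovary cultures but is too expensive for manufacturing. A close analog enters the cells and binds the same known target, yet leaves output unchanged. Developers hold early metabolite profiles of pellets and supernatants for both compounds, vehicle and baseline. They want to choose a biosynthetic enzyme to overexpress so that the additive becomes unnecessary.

Choosing the enzyme requires knowing which metabolite works, and pellet abundance is a poor guide. Large increases often have nothing to do with productivity. Conversely, a useful metabolite can become scarcer inside cells that export it, tempting the engineer to suppress the very pathway that is needed.

The analog provides the strongest filter. Set aside feed ingredients and vehicle-associated changes, then analyze both gains and losses by ANOVA with Tukey's test. The best candidates distinguish the additive from analog and vehicle alike, while those two resemble each other. Remaining additive–analog differences come next, and effects common to both come last.

Supernatant peak lists can omit dilute products, so integrate each candidate directly from the raw signal at its mass and retention time, with no minimum intensity. Accumulation strengthens its case, whereas nondetection leaves it standing.

Finally, add the exact favorites at several concentrations and measure output and viability. The approach rests on sparse evidence, and depletion alone never proves export. Confirm production by precursor labeling and enzyme measurement before building a cell line.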